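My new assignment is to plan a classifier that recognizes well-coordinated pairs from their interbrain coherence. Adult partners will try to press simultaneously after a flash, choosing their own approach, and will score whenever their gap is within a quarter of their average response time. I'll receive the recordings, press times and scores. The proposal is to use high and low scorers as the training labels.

Everything rests on those labels. Rushing often scores, and holding back buys a bigger allowance, so I could end up classifying pace. Other labs' results are mixed, so I need our own pilot times and raw gaps.

If rushing proves common and effective, I'll propose smoothly reducing the allowance for fast presses and cautioning players that speed adds difficulty, with the formula hidden. I can't assume that helps, so we would pilot once more. In either case, I won't label pairs as coordinated from their scores alone.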